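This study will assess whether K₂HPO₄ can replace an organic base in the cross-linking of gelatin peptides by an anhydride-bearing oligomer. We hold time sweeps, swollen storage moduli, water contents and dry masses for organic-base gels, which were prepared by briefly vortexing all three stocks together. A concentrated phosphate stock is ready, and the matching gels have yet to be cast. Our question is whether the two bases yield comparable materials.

Preparation will determine whether the comparison is fair. Copying the existing mixing routine would penalise phosphate, because it creates a temporary precipitate in peptide solution. Cross-linking during that interval leaves an uneven, softer network.

For every phosphate batch, we will therefore combine four volumes of peptide at 1.25 times its premix concentration with one volume of phosphate at five times its premix concentration, targeting 30% (w/v) and 174 mM. We will mix thoroughly for no less than 30 s and record complete clarity before proceeding. An equal volume of 7% oligomer in DMF will go in last, defining time zero, followed by a 5 s vortex and prompt casting.

Because phosphate gels take about three times as long to set, a time sweep will establish the curing period. We will then compare the bases on swollen modulus, water content and salt-corrected dry mass after washing, using independent batches as replicates.

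We expect broad agreement, but prior evidence is limited, so we will report confidence intervals. Any weak batch will first prompt a check of its clarity record.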